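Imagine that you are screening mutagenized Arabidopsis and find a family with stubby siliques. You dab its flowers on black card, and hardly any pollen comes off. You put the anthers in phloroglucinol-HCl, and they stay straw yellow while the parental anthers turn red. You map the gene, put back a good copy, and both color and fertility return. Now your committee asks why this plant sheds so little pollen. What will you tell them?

Nobody has looked inside these anthers, or watched them open. Your card stays clean whether the pollen is trapped or dead. And phloroglucinol mainly reports coniferaldehyde residues, so a yellow anther can still have its lignin and split on time. Does the rescue help? It identifies the gene, but one gene can affect color and fertility independently. You cannot yet say even "likely impairs dehiscence."

So take at least three plants per genotype. Section anther stages 11 to 13, stain with toluidine blue, and look for an open septum at 12 and an open stomium at 13. Put intact anthers in Alexander stain, where grains with cytoplasm turn purple and aborted ones leave green shells. Then compare endothecium autofluorescence in cleared anthers, exciting at 405 nm with fixed settings. A retained signal suggests altered lignin composition.

If anthers stay shut or open late with pollen inside, answer failed dehiscence. If they open normally around collapsed grains, answer pollen abortion. We have little evidence on how often the stain misleads, so look for yourselves.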